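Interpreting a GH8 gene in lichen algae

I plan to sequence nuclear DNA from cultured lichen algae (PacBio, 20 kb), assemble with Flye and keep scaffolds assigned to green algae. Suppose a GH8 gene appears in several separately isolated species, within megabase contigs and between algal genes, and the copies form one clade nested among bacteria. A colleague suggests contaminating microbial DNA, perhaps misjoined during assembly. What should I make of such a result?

The natural reading is horizontal gene transfer. A gene that resides in algal chromosomes but whose closest relatives are bacterial was probably acquired from a bacterium, and a single algal clade suggests one acquisition followed by inheritance.

Contamination is reasonable to consider, because algal cultures often carry bacteria, and a contaminant's gene would also group with bacterial sequences. It could mislead you in two ways.

First, a bacterial contig could be wrongly classified as algal. In that case the GH8 gene would have bacterial neighbours. Yours lies between algal genes on megabase contigs, so this explanation fails.

Second, the assembler could join bacterial DNA to algal DNA. That happens occasionally, but placing a gene inside an algal contig requires two false junctions. A GH8 coding sequence is roughly one to two kilobases long, so individual reads of around 20 kb can cover the gene and both flanks, and Flye builds its contigs from many such overlapping reads. A rare chimeric read would be outnumbered by reads of the true locus. The error would also have to recur in several separately isolated species, each time inserting the same kind of gene. Even a contaminant shared by all the cultures would give no reason for that one gene to be repeatedly stitched into algal sequence.

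Contamination is therefore not a credible explanation for the pattern you describe. Showing your colleague the existing reads aligned across both junctions would make the point directly, without any new experiment.

You should interpret the result as strong evidence that the GH8 gene is a real part of these algal nuclear genomes and was acquired horizontally from bacteria, most simply once, in a common ancestor of the species that carry it.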